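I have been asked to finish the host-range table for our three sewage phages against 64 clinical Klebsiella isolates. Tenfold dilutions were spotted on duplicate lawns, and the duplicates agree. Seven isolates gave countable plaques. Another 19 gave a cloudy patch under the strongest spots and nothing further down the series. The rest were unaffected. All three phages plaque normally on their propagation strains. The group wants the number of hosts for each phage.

I cannot classify those 19 yet. Lysis from without, abortive infection, depolymerases or bacteriocins could make such patches, but so could a phage that replicates and spreads too poorly through agar to form plaques. Matching duplicates cannot separate these explanations. Scoring them all negative could lose a good share of our hosts, while scoring them all positive would probably inflate the count.

I need to look for progeny. For each patch-only pair, I will infect exponential-phase broth at about 0.1 phage per cell, measure the starting titre, and shake for 24 hours at 37 °C. Then I will remove the cells and titrate on the propagation strain. My controls will be phage in cell-free medium, phage with its propagation strain, and each isolate alone to reveal resident phages.

I will calculate log10(final titre / starting titre) in two independent experiments, each in duplicate, repeating borderline results. A reproducible rise beyond titration error and any cell-free change earns a host entry, marked as identified in broth. The others will read "no amplification detected under these conditions".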